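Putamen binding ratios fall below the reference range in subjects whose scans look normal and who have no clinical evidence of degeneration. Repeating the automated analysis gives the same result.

The likeliest cause is a reference range that does not match your method, since ratios depend on camera, collimator, reconstruction, corrections and region definitions. Repeating the analysis only reproduces that bias.

Plot your normal subjects against the reference by age. If caudate and putamen are both low in nearly everyone, match the database's protocol and confirm that both use specific binding ratios, which equal the simple uptake ratio minus one. If only older subjects fail, use age-adjusted limits.

If only the putamen or certain subjects are low, inspect the overlays and reposition regions that miss the putamen. Then check for drugs such as bupropion, methylphenidate or modafinil, and scanning outside three to six hours for ioflupane. If your software averages a fixed number of hottest voxels after affine registration, plot ratios against head size too, since shrinking large heads' striata makes that sample include more background.

If you cannot match the protocol, cross-calibrate with a striatal phantom or build a local range.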